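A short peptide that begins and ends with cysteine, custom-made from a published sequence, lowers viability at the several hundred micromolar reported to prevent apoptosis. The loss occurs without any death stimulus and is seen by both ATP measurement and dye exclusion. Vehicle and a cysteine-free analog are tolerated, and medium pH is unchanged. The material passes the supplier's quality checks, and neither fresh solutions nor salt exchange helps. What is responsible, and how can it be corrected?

The likeliest culprit is uncapped ends. Published sequences often omit the caps, and suppliers leave the ends free by default, which still passes quality checks. A peptide with terminal cysteines can protect when acetylated and amidated, yet kill uncapped. The mechanism is uncertain, but a free amino terminus makes that cysteine more reactive, so it may oxidise in medium and generate toxic hydrogen peroxide.

1. Compare your certificate with the original methods for terminal modifications and cyclisation. H- and -OH mean free ends. If the caps are missing, reorder the peptide and its control with Ac- and -NH2. Titrate each alone, and test protection only at doses leaving about 90% viability or more.
2. Repeat the toxic dose with catalase at about 500 U/ml. Rescue implicates peroxide. If it fails, test an alkylated, repurified sample, since thiols can also disturb cell surface disulfides directly.
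3. Only if the original was cyclic, run Ellman's assay on a fresh solution. The linear form has two thiols, while the ring has none and is 2 Da lighter. If yours is linear, reorder it with the intramolecular disulfide specified. Alternatively, stir it in air at about 0.1 mg/ml in ammonium bicarbonate, pH 8, for one to two days until Ellman negative. Purify by HPLC and confirm the monomer by mass spectrometry.

If the peptide is meant to act as a reduced dithiol, pretreat the capped form with DTT for 30 minutes at 37 °C, matching carryover in all controls. Match the medium and cell density too, because pyruvate and cells both clear peroxide.

Should the correct form still kill, suspect a synthesis contaminant and try an independently made batch.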